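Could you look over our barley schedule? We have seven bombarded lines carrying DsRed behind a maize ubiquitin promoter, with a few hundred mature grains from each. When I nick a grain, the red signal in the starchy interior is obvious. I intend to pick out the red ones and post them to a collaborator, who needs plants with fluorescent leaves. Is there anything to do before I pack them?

Two tissues of one grain can carry the same transgene without both expressing it. You are looking at endosperm, whereas the leaves come from the embryo. In bombarded wheat, about one glowing endosperm in ten accompanies a dark seedling, and in some lines all of them do. Neither a constitutive promoter nor tidy 3:1 segregation protects against this. Those rates may not transfer to mature barley or your construct, so measure your own.

Cut about 40 grains per line in two, including some dark ones. Score the endosperm halves, germinate the embryo halves in numbered wells, and examine the first leaves. For each line, divide the number red in both tissues by the number with red endosperm. Multiply that fraction by the red grains in the parcel to predict how many useful plants your collaborator will get, before germination losses.

If n red grains all give red seedlings, the 95% upper limit on failure is about 3/n, so 30 perfect matches still allow 10%. Send several lines that agree well, and ask your collaborator to make the final choice on leaves.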